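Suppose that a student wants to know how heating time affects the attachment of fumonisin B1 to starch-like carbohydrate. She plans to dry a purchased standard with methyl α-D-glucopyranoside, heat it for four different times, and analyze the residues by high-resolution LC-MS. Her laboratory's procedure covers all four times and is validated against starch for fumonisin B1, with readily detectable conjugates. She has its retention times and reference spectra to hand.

**1. Is methyl glucoside a suitable reaction partner for her experiment?**

Yes. The stand-in is unreliable with citrinin, where dry heating with methyl glucoside increases loss of the toxin but yields at most traces of identifiable conjugates. Someone studying citrinin should heat real starch and digest it with α-amylase. This student is studying fumonisin B1, however, and her model is already validated for that compound under her conditions. She can use it as written.

**2. How should she prepare and analyze the samples?**

She should pipette the procedure's amounts of standard and methyl glucoside into replicate vials for each time, along with its usual blanks and controls. She then evaporates the solvent, heats the vials at the specified temperature, and removes each set on schedule. Once they have cooled, she dissolves every residue in the same volume of injection solvent and runs the established LC-MS method in positive mode.

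A condensation product has the mass of the toxin plus methyl glucoside minus water. The shift is therefore 194.079 − 18.011 = 176.068. Adding that to protonated fumonisin B1, at m/z 722.396, gives m/z 898.464. She extracts this ion and any others that the procedure lists, and identifies the peaks from her retention times and reference spectra.

**3. How should she turn the data into an answer about heating time?**

She should integrate the conjugate peaks, average the replicates, and plot area against time, with free fumonisin on a separate curve. The conjugate curve addresses attachment directly, while the other curve describes loss by all routes together. Comparing the same conjugate across identically prepared samples gives her the relative trend that she wants. She should go ahead with methyl glucoside and report how the conjugate signal changes over the four heating times.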